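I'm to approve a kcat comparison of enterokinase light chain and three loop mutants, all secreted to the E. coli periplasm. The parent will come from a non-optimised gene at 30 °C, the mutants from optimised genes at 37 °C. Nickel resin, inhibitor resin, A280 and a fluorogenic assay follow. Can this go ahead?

We'd be treating everything retained as useful. Such totals run high whenever something else is retained too. Scoring rehydration as drink minus urine similarly credits the body with water lost in stool.

Our resin probably retains impaired enzyme, which A280 counts, depressing kcat by a different amount in each batch. I could credit a loop with an effect of expression. Codon usage and temperature can move this enzyme's apparent kcat three- to fivefold without any mutation, even after inhibitor purification.

So, not yet. I'll have the mutants remade in the parent's gene, changing only the mutated codons. We'll try the parent at 30 and 37 °C, choose by specific activity, and make independent preparations of all four at that temperature.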